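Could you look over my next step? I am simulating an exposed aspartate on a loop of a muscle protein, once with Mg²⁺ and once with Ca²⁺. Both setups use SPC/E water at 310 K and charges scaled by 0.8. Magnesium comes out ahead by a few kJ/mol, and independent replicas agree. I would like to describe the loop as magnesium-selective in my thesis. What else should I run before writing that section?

Using 0.8 for both ions is customary, but it can underbind calcium enough to give magnesium a spurious lead of about 3 kJ/mol. Your replicas would all share that error.

First compute each ion's standard binding free energy with acetate. Try 0.80 for magnesium and 0.85 for calcium, scaling the partner too and preserving neutrality. Adjust each until it agrees with experiment, then repeat the loop simulations. Call the loop selective only if its preference clearly exceeds acetate's. Because 0.85 comes from acetate alone, check against measured protein affinities if available.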